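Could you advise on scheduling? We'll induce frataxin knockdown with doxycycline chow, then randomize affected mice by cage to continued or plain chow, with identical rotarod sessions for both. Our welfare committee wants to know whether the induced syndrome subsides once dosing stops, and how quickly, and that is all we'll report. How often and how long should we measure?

Learning the rotarod could mimic recovery, but both groups get equal practice.

Stopping an inducer does remove the drug and the knockdown together, which misleads when recovery is credited to just one. Doxycycline may selectively stress frataxin-deficient mitochondria. Results vary among labs, so anyone claiming protein rescue should check with a resistant transgene under continued dosing.

Your committee, however, asks only whether the mice get better when dosing ends. Recovery by either route counts, so withdrawal tests exactly that.

Go ahead as planned. Take a baseline just before the switch, weigh at least twice weekly, and test rotarod weekly for about twelve weeks. Compare trajectories, accounting for cage, and report the extent and timing of recovery after withdrawal.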